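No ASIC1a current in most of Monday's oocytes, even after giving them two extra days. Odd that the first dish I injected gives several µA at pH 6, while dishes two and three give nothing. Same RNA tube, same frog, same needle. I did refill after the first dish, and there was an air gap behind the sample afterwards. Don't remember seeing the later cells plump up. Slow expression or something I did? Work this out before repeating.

Most likely dishes two and three never received RNA. The failure starts at the refill, and trapped air can compress and absorb the plunger stroke so that little or nothing leaves the tip. A tip that clogged during refilling would do the same, and either fits the cells not plumping up. Several µA from dish one, plus two extra days for the rest, effectively rules out slow expression. RNase introduced at the refill is a less likely possibility.

For the repeat:

1. Run a little of the remaining RNA on a gel. A sharp band of the right size points to delivery, while a smear means you need a fresh aliquot.

2. Spin the RNA at full speed for a couple of minutes and load from the top to avoid debris.

3. Use a fresh needle with a tip around 15 to 20 µm. On a displacement injector, backfill completely with mineral oil and check the seals, leaving no air between plunger, oil and sample.

4. Fill slowly, keeping the tip submerged and stopping before the drop runs out. At 50 nl each, 4 µl covers about 70 oocytes with test shots. If air enters, reload or change needles.

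5. Fire a test shot into oil after every fill and every ten or so cells. A 50 nl droplet is about 0.46 mm across. If droplets are missing or delayed with no air present, suspect a clog or leaking seal.

6. Watch each oocyte swell slightly, wait a few seconds before withdrawing, and keep each fill in its own dish.

Test a few from each dish after one or two days, stepping from pH 7.4 to 6. If cells that definitely swelled are silent, use fresh RNA and check the holding solution's pH, since ASIC1a desensitizes as it drifts toward 7.

If Monday's silent oocytes still look healthy, reinject ten from the same tube now. Currents in a day or two would confirm failed delivery without using another frog.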